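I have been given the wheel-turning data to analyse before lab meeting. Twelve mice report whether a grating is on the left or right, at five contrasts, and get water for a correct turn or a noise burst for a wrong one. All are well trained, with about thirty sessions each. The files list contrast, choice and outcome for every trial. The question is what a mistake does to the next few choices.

First I should ask where an expert's mistakes come from. Many may fall in spells when it ignores the grating and keeps turning one way. A pooled regression could then show repetition after errors even if attentive mice switch, so my main analysis must separate those spells.

I'll fit a GLM-HMM, a hidden Markov model with a logistic choice rule per state, using contrast and bias inputs and several initialisations. Held-out sessions will decide among one to four states. Trials with posterior above 0.8 for a state with a steep psychometric curve count as engaged.

Then I'll regress choice on session bias, contrast and seven lags each of rewarded and unrewarded choices (right +1, left −1, otherwise zero), separately by engagement, with lags built before splitting. Negative error weights mean switching.

Flat positive error weights, or repetition climbing over successive errors, would suggest contamination, so I'll check both before and after the split. Evidence for the reversal comes from one task, and splitting could itself create switching. I'll therefore compare my weights with those from simulated state-switching mice without history effects, analysed identically.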